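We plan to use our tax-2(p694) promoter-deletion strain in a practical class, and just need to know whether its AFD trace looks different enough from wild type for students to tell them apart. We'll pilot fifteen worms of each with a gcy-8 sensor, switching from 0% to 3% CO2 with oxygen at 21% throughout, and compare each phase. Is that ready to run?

Best answer: The usual worry is an accidental oxygen stimulus, but you're holding oxygen constant.

A promoter mutant does make me pause, since a partly disabled gene can support responses that then get called independent of it. Indeed, AFD's late rise is enhanced in p694 and absent in the null ot25, for unknown reasons, so p694 alone misleads about what TAX-2 is needed for.

That error requires an inference from the strain to the gene, though, and you're only asking what the strain looks like. Any remaining function is part of the trace your students will see, and a null couldn't change that answer. Go ahead with your two strains at matching settings, comparing dip, late rise and removal spike.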